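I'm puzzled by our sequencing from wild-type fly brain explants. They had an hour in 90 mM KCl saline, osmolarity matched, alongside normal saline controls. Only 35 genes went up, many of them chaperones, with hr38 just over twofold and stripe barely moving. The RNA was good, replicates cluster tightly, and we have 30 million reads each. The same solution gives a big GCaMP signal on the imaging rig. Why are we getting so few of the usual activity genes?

My best bet is that you harvested too early. An hour suits optogenetic or thermogenetic firing, but activity genes rise more slowly in KCl-treated fly brains, even though depolarisation is prompt, as your GCaMP shows. A short, chaperone-heavy list with weak hr38 and stripe is what I'd expect at that point. Keep the brains in the same solution for 90 minutes, then lyse immediately, and you should get more genes and larger changes.

Next, dissection may already have induced these genes in your controls, compressing the fold change. Check that today by comparing control hr38 and stripe abundance with public data from fresh brains. If they're high, rest explants for one to two hours before stimulating.

Your expectations may also be a little high. Fly activity responses tend to be smaller than mammalian ones and vary with stimulus and cell type, so whole brains dilute them. More reads won't fix that.

Before sequencing again, run qPCR for hr38, stripe and Hsp70 against RpL32. Compare 60, 90 and 120 minutes in KCl, since the peak may come later than 90, alongside fresh brains and time-matched saline controls. Keep the saline well oxygenated at 22 to 25°C. Choose the earliest time with strong hr38 induction relative to Hsp70.

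If only Hsp70 climbs, sustained depolarisation may be too harsh in your tubes, so try a five to ten minute pulse with recovery, or 40 to 50 mM. If nothing beats twofold, or you need a large response, move to pan-neuronal ChR2-XXL or CsChrimson in intact, retinal-fed flies and harvest at 60 minutes. That avoids both explant stress and the heat needed for TrpA1.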